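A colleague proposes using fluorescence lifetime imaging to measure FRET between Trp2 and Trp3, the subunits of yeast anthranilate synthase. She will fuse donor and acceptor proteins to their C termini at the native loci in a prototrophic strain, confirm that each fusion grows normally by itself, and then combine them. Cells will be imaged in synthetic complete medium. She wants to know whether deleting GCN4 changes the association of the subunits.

The plan needs a growth test of the finished donor-plus-acceptor strains. Two individually tolerated tags can fail together: in one S. cerevisiae background, C-terminal epitope tags on Arg2 and Arg5,6 cause arginine auxotrophy only when combined. Deleting SAM5 removes that requirement, but the mutant needs arginine when Arg7 and Arg5,6 are both tagged.

Whether fluorescent fusions to tryptophan enzymes do anything similar is an open question. Her complete medium supplies tryptophan, though, so she could finish the imaging without noticing. I recommend the following.

1. Obtain two independent double-tagged isolates in the GCN4 strain and two in gcn4Δ. Verify both fusions in each.
2. For each genotype, add its own untagged, donor-only and acceptor-only strains. These keep any effect of the deletion from being blamed on the tags.
3. Wash all the cultures, bring them to OD600 0.5 and prepare tenfold dilutions.
4. Place 3 μL spots on minimal agar with and without the laboratory's normal tryptophan supplement, keeping each genotype's set on the same plate.
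5. Incubate the plates together and compare the dilute spots. A genotype passes when both double-tagged isolates keep up with its controls. If either falls behind without tryptophan, suspend work with that pair.

A failure would not show that the subunits had separated, since reduced enzyme amount or activity could also explain it. Likewise, a pass would not show a normal rate of tryptophan synthesis, which she would have to measure if her argument came to depend on it.

Separate single-tagged strains are usually the simplest way out, but FRET requires both fluorophores in one cell. If the pair fails, she can try relocating or replacing one fusion. That may or may not help, so the replacement must go through the same plates. She should book the microscope once the pair has passed in both genotypes.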